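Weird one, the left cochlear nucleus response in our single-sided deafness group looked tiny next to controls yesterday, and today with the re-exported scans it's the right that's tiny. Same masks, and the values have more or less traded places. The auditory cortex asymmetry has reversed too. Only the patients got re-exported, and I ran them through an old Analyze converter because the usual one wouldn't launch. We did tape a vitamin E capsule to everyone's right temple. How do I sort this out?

The converter almost certainly flipped the patients left to right. Analyze doesn't reliably store orientation, which explains both asymmetries reversing under unchanged masks.

- Find the capsule in both exports for every patient. It marks the true right, so check yesterday's version too.
- Reconvert the original DICOMs straight to NIfTI with dcm2niix, on another machine if necessary, and rerun preprocessing. Avoid patching headers by hand.
- Check the functionals separately. If the capsule isn't visible, match asymmetric anatomy to the verified structural.
- Confirm that the controls and masks have the correct orientation.

Then compare each patient with their audiogram. The weak cochlear nucleus response should be on the deaf side. If you originally flipped some patients to align deaf ears, make sure that step happens exactly once.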